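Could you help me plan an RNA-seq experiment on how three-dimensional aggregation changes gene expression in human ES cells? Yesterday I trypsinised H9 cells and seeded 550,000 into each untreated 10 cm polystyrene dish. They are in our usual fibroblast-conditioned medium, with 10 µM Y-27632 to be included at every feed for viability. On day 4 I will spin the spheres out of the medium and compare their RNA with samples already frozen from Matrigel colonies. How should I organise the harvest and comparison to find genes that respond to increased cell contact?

Change the culture plan before booking sequencing, because these dishes will probably yield few spheres. At roughly 10,000 cells/cm², in conditioned medium with continuous Y-27632, human ES cells attach to untreated polystyrene and grow mostly apart. ROCK normally sustains the myosin II activity that holds their junctions together. Inhibiting it loosens those junctions and, for reasons still unresolved, allows attachment. Your pellet would represent the unattached minority, while the main population would have less contact than your colonies.

1. On days 2–3, focus on the dish floor and swirl gently. Look for stationary, compact cells with large nuclei, and count the attached and floating fractions in a spare dish.

2. Start a true aggregate arm with about ten million cells per untreated 10 cm dish, in unconditioned medium without inhibitor. These embryoid bodies will differentiate, so their expression changes cannot be assigned to contact alone.

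3. Keep the present dishes as a dispersed arm. Maintain the inhibitor, passage every 3–4 days and lyse cells directly on the plastic. Small clusters appear by about day 5.

4. Grow fresh Matrigel controls in conditioned medium with and without 10 µM inhibitor. Colonies persist at that dose, which helps you identify drug responses. Surface still differs between these and the dispersed arm.

5. Stain sister adherent cultures for Oct3/4 and E-cadherin. Divide the number of Oct3/4-positive cells with linear E-cadherin at shared borders by all Oct3/4-positive cells. Score about 50–100 cells in at least five areas, in three independent experiments. Total E-cadherin protein can stay constant as junctions vanish.

6. Confirm that dispersed cells retain Oct3/4, Nanog and three-germ-layer potential, and rebuild colonies on Matrigel without inhibitor.

Then sequence independent replicates, labelled by their verified arrangement. The evidence for dispersed growth comes from one laboratory, so let your own inspection and staining settle how your stock behaves.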